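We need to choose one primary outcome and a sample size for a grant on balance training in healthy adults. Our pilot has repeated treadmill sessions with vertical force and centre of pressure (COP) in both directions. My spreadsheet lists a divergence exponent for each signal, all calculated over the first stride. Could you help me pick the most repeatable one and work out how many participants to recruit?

Revisit the slopes before ranking them, because both your outcome and sample size inherit the fitting window. Vertical force typically finishes its fast divergence within 0.5–0.75 stride, side-to-side COP within 1.5–2 strides, and front-to-back COP later, despite repeating every step. Your force value may therefore partly measure a plateau, while your COP values measure unfinished rises. Those timings rest on limited visual evidence, so look for yourself.

First, extend every mean log-separation curve y until flat. Take R = max(y) − y(0) and refit between the earliest crossings of y(0) + 0.1R and y(0) + 0.9R. Inspect the lines, and avoid this rule wherever a slow tail contributes most of R.

Next, compare between-session repeatability, checking for speed effects. Height-based fits are not known to be more repeatable, so keep your originals for comparison.

Finally, for two equal groups, 80% power and two-sided 5% significance, recruit about 16(s/Δ)² people per group, plus dropouts. Here s is the standard deviation of change and Δ the smallest worthwhile difference, both under the same fitting rule. Recalculate with nearby thresholds and curve lengths before committing the budget.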